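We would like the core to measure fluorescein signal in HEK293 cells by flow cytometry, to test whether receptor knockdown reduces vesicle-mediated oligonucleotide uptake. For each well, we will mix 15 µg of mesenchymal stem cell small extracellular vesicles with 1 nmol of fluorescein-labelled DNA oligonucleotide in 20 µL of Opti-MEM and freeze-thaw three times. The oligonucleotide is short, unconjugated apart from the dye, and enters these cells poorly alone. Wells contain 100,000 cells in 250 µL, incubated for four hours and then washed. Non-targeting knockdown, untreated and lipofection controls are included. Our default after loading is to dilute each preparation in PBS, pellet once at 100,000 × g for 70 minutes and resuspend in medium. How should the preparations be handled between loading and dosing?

The obvious reason to pellet is to remove free oligonucleotide, so the first consideration is how much label would remain. Fifteen micrograms of vesicles is perhaps 10¹⁰ to 10¹¹ particles. At 100 nm diameter, they enclose 5–50 nL of the 20 µL mixture. Even complete equilibration during freeze-thawing would therefore trap only about 0.25–2.5 pmol of the 1 nmol supplied, although surface binding could add more.

The spin would reduce this further, since 15 µg makes a barely visible pellet. Assuming 30% recovery and 1% uptake, each cell would receive roughly 5,000–50,000 fluoresceins. Endosomal acidity could dim these severalfold, leaving a signal near autofluorescence and little room to detect a partial reduction. Variable pellet recovery would also give each well a different dose, and pelleting can aggregate vesicles and alter their entry route. The lipofection control could look excellent despite all of this.

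Omitting the spin preserves the vesicles and any loosely associated cargo, but leaves about 4 µM free oligonucleotide. Poor entry on its own, followed by washing, makes that more tolerable. It does not make it negligible, because taking in just 10 fL of medium would bring a cell about 24,000 molecules, and knockdown might affect that route too. None of the listed controls measures this background. However, it can be measured and subtracted, whereas signal lost in the spin cannot be recovered. The resulting difference would represent vesicle-dependent uptake, which answers your question without establishing encapsulation.

I recommend omitting the PBS dilution and ultracentrifugation. Pool the freeze-thawed preparations and dose 20 µL per well directly, in a final 250 µL of medium. Add an identically freeze-thawed, oligonucleotide-only control at the same dose to both receptor-knockdown and non-targeting cells, and test whether knockdown reduces the signal that vesicles add above it.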